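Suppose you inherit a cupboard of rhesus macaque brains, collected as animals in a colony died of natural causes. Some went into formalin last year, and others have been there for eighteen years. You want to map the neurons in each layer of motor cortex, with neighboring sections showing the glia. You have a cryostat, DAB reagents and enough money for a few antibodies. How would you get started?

Pick your NeuN antibody by how it stains tissue as old as yours. You might be tempted to order the most cited product, or to trust any rabbit monoclonal, but neither reputation nor clonality tells you what survives storage. Two antibodies against the same protein can part ways completely, possibly because cross-linking hides their epitopes differently.

In human cortex, expect Abcam's rabbit monoclonal ab177487 to work after one year in formalin and to miss nearly every neuron from five onward. Their mouse monoclonal ab104224 can still reveal neurons at twenty.

So start with ab104224 at 1:5,000, after heat retrieval in citrate, on your newest and oldest brains. That pilot matters, because the evidence is thin, laboratories disagree, and macaque tissue may differ. If only the old section is blank, confirm with cresyl violet that neurons are there and try another antibody.

Finally, remember that storage also changes how dark a stain looks. NeuN, Iba1 and Nissl fade, while GFAP can strengthen. Compare animals with similar fixation times, or adjust for duration separately for each stain.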